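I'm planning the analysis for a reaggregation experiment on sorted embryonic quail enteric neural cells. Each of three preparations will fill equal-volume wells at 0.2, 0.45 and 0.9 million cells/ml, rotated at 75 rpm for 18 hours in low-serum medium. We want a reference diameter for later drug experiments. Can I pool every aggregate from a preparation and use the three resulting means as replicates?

Best answer: Pooling treats objects made at different concentrations as one population. With clusters that grow from a limited stock and rarely merge, that's risky. A richer mixture can yield more and smaller clusters, probably because more get under way before the stock runs out. Those clusters then dominate any average taken object by object.

Your 0.9 million wells hold nearly 60% of the cells and should supply an even larger share of the aggregates. They'll drag the reference down, so an inactive drug tested later at a lower density could appear to enlarge aggregates.

You may have heard that these aggregates are self-limiting, but that doesn't give them a single size. At 18 hours, diameter is much the same from about 0.17 to 0.5 million cells/ml and is already smaller by about 0.67 million. Calculate a separate mean for each density within each preparation, from at least 50 aggregates, with inclusion rules fixed beforehand. Build your reference from the two lower densities, keep preparations as the replicates, and run the drug experiments and their controls at 0.3 million cells/ml.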